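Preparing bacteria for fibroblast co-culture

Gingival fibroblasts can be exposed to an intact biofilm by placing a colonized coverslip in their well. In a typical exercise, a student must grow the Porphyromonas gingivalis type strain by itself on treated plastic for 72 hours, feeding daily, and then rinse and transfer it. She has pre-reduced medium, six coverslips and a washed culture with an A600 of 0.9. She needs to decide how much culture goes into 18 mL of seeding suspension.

She should add 0.2 mL, giving an A600 of 0.01 (stock volume = 0.01 × final volume ÷ stock A600). Generous seeding seems safer for a slow anaerobe, yet it can leave less attached biomass, or none at all. The dilute start builds a good film despite daily feeding. When growth is evident but attachment is poor, the first remedy to test is thus further dilution. Because this relationship has been observed only informally, she should confirm it across 0.003 to 0.3, judging rinsed coverslips by crystal violet above an uninoculated control.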